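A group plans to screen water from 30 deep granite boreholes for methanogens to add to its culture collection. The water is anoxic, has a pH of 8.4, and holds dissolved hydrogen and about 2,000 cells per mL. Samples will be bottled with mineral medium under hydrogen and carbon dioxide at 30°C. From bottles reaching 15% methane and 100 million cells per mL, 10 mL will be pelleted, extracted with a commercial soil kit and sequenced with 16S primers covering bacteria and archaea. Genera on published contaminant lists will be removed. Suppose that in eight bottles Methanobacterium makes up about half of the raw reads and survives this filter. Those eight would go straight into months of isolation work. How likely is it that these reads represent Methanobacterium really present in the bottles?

Could the reads have come from the extraction kit? That would worry me if the borehole water were being sequenced directly, at only 2,000 cells per mL. But the material is an enrichment, and each pellet holds 10 mL × 100 million cells per mL = one billion cells. Trace reagent DNA could hardly supply half the reads against that background. Surviving the contaminant filter proves little by itself, but the biomass is persuasive.

Could filtering have inflated the share? No, because the figure refers to raw reads. Extraction efficiency, primer bias and gene copy number could distort the proportion of cells, but they would not create a dominant genus from nothing.

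What about spillover between samples? Index misassignment and minor carryover usually contribute a small fraction of reads in samples this rich. They also would not explain the methane, which was measured independently in each bottle.

Might the DNA belong to dead cells from the groundwater? Cell density has risen at least 100,000,000/2,000 = 50,000-fold, so the original material is a negligible part of the pellet. Nor is abiotic chemistry a plausible source of 15% methane in mineral medium at 30°C.

Does the organism fit? Methanobacterium grows on hydrogen and carbon dioxide, includes members suited to alkaline water, and can ordinarily be recognized at genus level from 16S. The gas, growth and identity all agree.

How likely is it, then? I judge it nearly certain that Methanobacterium is really present and has grown in those bottles, and I would take all eight into isolation as planned.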